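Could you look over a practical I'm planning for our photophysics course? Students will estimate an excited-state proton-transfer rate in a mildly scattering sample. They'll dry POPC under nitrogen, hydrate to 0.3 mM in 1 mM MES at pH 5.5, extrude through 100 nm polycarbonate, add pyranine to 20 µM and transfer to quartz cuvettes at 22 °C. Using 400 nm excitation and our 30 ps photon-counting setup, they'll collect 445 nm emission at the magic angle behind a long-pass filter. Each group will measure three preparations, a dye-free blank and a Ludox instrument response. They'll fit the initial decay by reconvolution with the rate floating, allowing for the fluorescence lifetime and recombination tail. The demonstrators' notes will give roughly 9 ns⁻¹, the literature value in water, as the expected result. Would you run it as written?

The value in your notes applies only if pyranine is effectively in bulk water, so the main question is whether the vesicles change its surroundings. Bound dye could transfer its proton more slowly, and neither the blank nor Ludox would reveal that. However, pyranine is a very hydrophilic trianion, POPC has no net charge, and you add the dye after extrusion. The lipid occupies roughly 0.02% of the volume, so even a hundredfold preference for the membrane would bind only about 2%. That would mostly add a weak slow tail.

The buffer could also bias the rate unnoticed by accepting protons directly. At 1 mM, though, even diffusion-limited transfer to MES would contribute at most roughly 0.01 ns⁻¹, which is negligible beside 9 ns⁻¹. A pH of 5.5 keeps nearly all the ground-state dye protonated while supplying too few bulk protons to reprotonate it appreciably during emission.

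Optically, I estimate an absorbance of roughly 0.4 to 0.5 over one centimetre. That attenuates the excitation without changing the kinetics, and little deprotonated dye is present to reabsorb at 445 nm. Scattered light could mimic a fast component, but the filter rejects it and the blank would show any leakage. The main water Raman band lies near 463 nm and should be tiny beside this much fluorescence. Magic-angle detection removes the rotational contribution, which would otherwise fall on a similar timescale.

The expected decay of about 110 ps is well within reach of reconvolution with a 30 ps response. Geminate recombination makes it non-exponential, but your fit already allows for that and for the fluorescence lifetime. Because the rate floats, students can also obtain a value that disagrees with the notes.

I would run it as written. I am fairly confident that the risk of the vesicles or buffer materially shifting the rate is low, and that roughly 9 ns⁻¹ is the right expectation to give the demonstrators.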